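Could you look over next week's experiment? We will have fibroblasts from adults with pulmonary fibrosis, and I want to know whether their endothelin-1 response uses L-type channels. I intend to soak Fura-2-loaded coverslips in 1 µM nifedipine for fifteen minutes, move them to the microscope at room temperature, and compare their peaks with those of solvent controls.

Get the recording running before nifedipine touches the cells. In WI-38 foetal lung fibroblasts at 23 °C, that dose raises the Fura-2 signal unaided. This is not established for fibrotic adult cells, but an off-stage soak would hide such a rise, which could imitate or obscure block.

Collect two minutes of baseline, then apply fresh, light-protected drug for all fifteen minutes under your intended illumination. Give sister coverslips vehicle, and finish both with endothelin-1 to show that they respond. A rise with vehicle means the solvent or perfusion needs fixing. A rise with nifedipine only means the drug should go.

Next I would try depolarising with about 50 mM KCl in place of equimolar NaCl, though I cannot promise it performs better. If nifedipine was silent and blocks this entry, keep your original design. Otherwise, challenge any entry with a structurally unrelated L-type blocker, after checking that it leaves the baseline flat. Conclude that the channels contribute only if it reduces both the potassium and endothelin-1 responses.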